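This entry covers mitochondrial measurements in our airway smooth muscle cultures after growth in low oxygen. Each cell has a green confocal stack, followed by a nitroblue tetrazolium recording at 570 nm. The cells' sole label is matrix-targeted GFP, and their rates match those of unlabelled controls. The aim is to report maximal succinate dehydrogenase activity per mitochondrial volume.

1. Confirm the label, because loading MitoTracker Green before the assay can reduce activity. These cells carry only GFP and match their controls, so use the recordings as they stand.
2. Fit the linear rise in optical density and subtract the succinate-free slope to remove background reduction.
3. Divide by 26,478 M⁻¹ cm⁻¹ and the verified path length in centimetres to obtain the formazan production rate.
4. Divide by that cell's mitochondrial volume density, so that having more mitochondria is not mistaken for having more active ones.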